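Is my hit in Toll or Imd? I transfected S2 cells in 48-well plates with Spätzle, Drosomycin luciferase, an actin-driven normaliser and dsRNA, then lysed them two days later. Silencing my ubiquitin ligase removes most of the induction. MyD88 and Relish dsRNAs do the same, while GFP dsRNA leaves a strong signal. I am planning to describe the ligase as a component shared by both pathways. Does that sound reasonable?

Those data do not show Imd involvement. In S2 cells, Spätzle needs Relish as well as Dorsal to induce Drosomycin, so Relish cannot serve as your negative control. Repeat with Imd or Kenny dsRNA, which should leave induction intact, and keep MyD88 as the blocking control. Then test those dsRNAs and your ligase dsRNA on an Attacin A reporter after four hours with heat-killed E. coli. If Imd knockdown suppresses that response and ligase knockdown does not, favour Toll. Reports on Relish are mixed, so confirm the pattern in your cells.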